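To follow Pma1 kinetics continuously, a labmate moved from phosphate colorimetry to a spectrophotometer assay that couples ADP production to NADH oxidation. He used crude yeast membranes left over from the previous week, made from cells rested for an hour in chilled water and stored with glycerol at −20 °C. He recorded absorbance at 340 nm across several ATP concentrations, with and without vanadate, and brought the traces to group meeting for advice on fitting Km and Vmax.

The standard treatment is to fit the vanadate-sensitive slopes, but here that could give kinetic constants for the wrong enzymes. Resting cells without sugar cuts Pma1 activity by some 80%, and a stay in the freezer costs about half of the remainder despite the glycerol. Whatever still responds to vanadate may all be oligomycin-sensitive background. A continuous readout cannot help with this, since it reports ADP from any source.

The main repair is to make membranes from glucose-fed cells and record the traces that same day. At each ATP concentration, he should run one cuvette without inhibitor, one with 400 µM vanadate and one with 40 µM oligomycin. After converting slopes to rates, at one NADH per ATP, he should take the activity removed by vanadate and subtract the activity removed by oligomycin. A fit is justified only if this corrected signal rises clearly above replicate variation.

Those loss estimates have a narrow basis, and his buffer may behave differently. Rerunning a frozen portion of the new batch will show whether stored material is usable.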